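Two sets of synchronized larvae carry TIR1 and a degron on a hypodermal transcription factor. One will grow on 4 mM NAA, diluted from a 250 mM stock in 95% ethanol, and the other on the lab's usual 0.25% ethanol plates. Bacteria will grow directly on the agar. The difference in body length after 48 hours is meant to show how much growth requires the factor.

Begin by piloting length on both water-dissolved K-NAA, the potassium salt, and natural auxin (IAA), each with solvent-matched and untagged controls. The reason follows from approximating the contributions as additive:

Length difference = depletion effect + food effect + direct solvent effect + direct compound effect.

The proposed treatment contains 95% × 4 ÷ 250 = 1.52% ethanol, about six times the control's. Matching it cancels the solvent term.

The food term can survive that correction. At 4 mM, NAA and IAA from ethanol both tend to give thinner lawns than aqueous K-NAA, and the acid form may contribute. This is only loosely established, so inspect identically seeded plates and equalize food with concentrated bacteria where necessary.

Untagged worms experience every term except depletion. Therefore:

Depletion effect ≈ (tagged treated − tagged control) − (untagged treated − untagged control).

That subtraction assumes protein loss has the same consequences in any preparation. Yet K-NAA and IAA can produce different phenotypes, for unknown reasons and with no consistent winner. Calculate the estimate for each before believing a value near zero.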